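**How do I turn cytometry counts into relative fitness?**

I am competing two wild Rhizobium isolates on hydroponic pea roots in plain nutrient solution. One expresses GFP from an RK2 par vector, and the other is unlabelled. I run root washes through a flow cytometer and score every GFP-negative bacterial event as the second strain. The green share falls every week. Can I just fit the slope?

Your GFP-negative gate also collects any cells of the first strain that have lost their plasmid, which some wild isolates readily do despite par genes. Half retention would mimic a threefold disadvantage.

Grow the labelled strain alone on roots without selection. At each sampling time, plate nonselectively and score at least 100 colonies for the marker to obtain the retained fraction, r. If it falls, identify nonfluorescent colonies from the mixture by strain-specific PCR. Failing that, divide green counts by r before subtracting from the total. Only then fit your slope.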